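Patch recording is meant to reveal how a neuron naturally fires. Yet I read that sealing a pipette onto a cultured neuron launches a calcium wave, leaving some neighbours unusually excitable for minutes. The general point is that getting a cell ready for observation can create what I then observe.

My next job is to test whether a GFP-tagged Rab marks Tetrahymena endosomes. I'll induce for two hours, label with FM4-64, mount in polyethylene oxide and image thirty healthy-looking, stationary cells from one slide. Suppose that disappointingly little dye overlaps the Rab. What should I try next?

I too must take hold of a living cell before measuring it, and it may respond. My pipette is the viscous mount. The response, possibly stress, is the appearance of what look like multivesicular phagosomes, which accumulate FM4-64. If they lack the Rab and hold half the dye, the dye's overlap score should halve, and I might dismiss a real endosomal protein.

The neurons recover with waiting, but these bodies get commoner, especially in this polymer. So I'll try fresh slides, mixing cells 1:1 with 6% polymer just before mounting and imaging promptly. With GFP hidden, I'll focus through each cell in the dye channel, looking for phagosome-sized bodies containing smaller vesicles. I'll capture and quantify only cells with few or none, logging rejections and slide age.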